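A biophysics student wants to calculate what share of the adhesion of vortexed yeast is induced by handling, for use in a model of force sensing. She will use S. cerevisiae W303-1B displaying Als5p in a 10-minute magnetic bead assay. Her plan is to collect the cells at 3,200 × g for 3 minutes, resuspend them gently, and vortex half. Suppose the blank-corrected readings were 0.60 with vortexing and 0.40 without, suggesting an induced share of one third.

One third would understate the share due to handling, because the lower reading already includes the effect of a spin.

Question 1. Why is 0.40 the wrong reference, and how much does that matter?

Answer. In these cells, one spin followed by gentle resuspension raises initial adhesion and aggregation about 1.7-fold, even in the same medium. Vortexing raises them further. If spun cells read 0.40, untouched cells would read roughly 0.24, and the induced share would be near 60%. The model would therefore treat much of the handling response as resting adhesion. This estimate shows the stakes, while the model's actual input should come from a measured baseline.

Question 2. How should she obtain that baseline?

Answer. She should assay cells that have never been centrifuged, directly in their growth medium. She grows them to an OD of at least 1.0 in selective synthetic medium containing the required supplements, 2% galactose and 50 mM MOPS at pH 5.5. She gently withdraws 1 ml baseline aliquots first. She then spins the rest, resuspends it in the same medium and vortexes half.

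Every 1 ml sample gets one denatured-BSA magnetic bead per ten cells and 10 minutes at 170 rpm and 24°C. She collects the beads magnetically, washes once with 500 µl TE, and shakes them gently in 300 µl of 1 M NaOH for 20 minutes. After removing the beads, she reads the OD600 of 200 µl. Each condition needs triplicates from at least two cultures.

Question 3. Which number belongs in the model?

Answer. Call the untouched mean U, the spun mean S, and the spun and vortexed mean V. The ratio V/S validly describes what vortexing adds after a spin, but her question concerns all handling. She should calculate (V − U)/V for each culture and enter the average in the model.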